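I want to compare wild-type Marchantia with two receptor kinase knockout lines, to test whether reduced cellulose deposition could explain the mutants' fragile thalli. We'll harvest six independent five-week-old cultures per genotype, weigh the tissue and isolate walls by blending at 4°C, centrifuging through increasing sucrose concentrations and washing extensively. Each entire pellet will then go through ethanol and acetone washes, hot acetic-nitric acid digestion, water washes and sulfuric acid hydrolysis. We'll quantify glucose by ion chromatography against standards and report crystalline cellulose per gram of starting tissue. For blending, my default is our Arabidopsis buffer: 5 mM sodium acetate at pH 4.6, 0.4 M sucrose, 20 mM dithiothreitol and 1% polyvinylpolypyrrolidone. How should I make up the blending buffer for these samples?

The buffer has to leave crystalline cellulose intact, let it pellet equally from all three genotypes, and add nothing that ends up counted as glucose. Since the recipe comes from Arabidopsis, let's see whether any of that depends on the plant.

Acetate at pH 4.6 is far too mild to hydrolyse cellulose. At 5 mM, Marchantia sap might shift the pH, but cellulose stays insoluble across any plausible shift, and the plant's own enzymes should make negligible progress on crystalline fibrils at 4°C. Dithiothreitol limits oxidation and doesn't attack the glucan chains.

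Sucrose does contain glucose, so carryover would count. But it's very soluble, and it faces extensive washing, hot acetic-nitric acid and then more washing. That digestion also removes starch and most matrix glucans, so differences in those shouldn't masquerade as cellulose.

The polyvinylpolypyrrolidone deserves the closest look, because it's insoluble. It will pellet with the walls, and some may persist through the digestion. If you were reporting per milligram of isolated wall, or weighing out a portion of the pellet, it would inflate that mass and could distort the comparison. But you're processing each entire pellet and dividing by tissue weight taken before blending. It also yields no glucose on hydrolysis, and your chromatography measures glucose specifically, so it enters neither side of the ratio.

Could the fragile mutants break up differently? They may blend more finely, but wall fragments are still denser than the sucrose solutions, and taking the whole pellet avoids sampling coarse and fine material unevenly. That gives no reason to alter the recipe either.

So I'd make it up just as you do for Arabidopsis, with 5 mM sodium acetate at pH 4.6, 0.4 M sucrose, 20 mM dithiothreitol and 1% polyvinylpolypyrrolidone.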